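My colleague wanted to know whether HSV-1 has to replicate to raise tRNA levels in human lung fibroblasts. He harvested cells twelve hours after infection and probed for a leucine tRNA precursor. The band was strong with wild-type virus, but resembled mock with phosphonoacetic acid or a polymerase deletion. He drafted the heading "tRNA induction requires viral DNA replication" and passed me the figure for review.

The heading goes too far. Both blocks also deplete viral RNA, and ICP4-deficient HSV-1, which transcribes abundantly without replicating, can still induce tRNA. He should add that mutant, verify it by genome qPCR, and confirm the precursor result with a second assay. He should also spike equal amounts of total RNA before ribosomal depletion and compare viral reads per million spike-in reads across all conditions. Induction by the mutant would overturn his heading, although it would not prove that RNA quantity is the cause, an idea that rests on correlation.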